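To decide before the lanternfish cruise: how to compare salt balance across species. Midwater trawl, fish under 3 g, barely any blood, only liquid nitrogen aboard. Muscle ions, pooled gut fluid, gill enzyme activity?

I'll make gill Na/K-ATPase activity the main comparison, with intestinal activity from the same fish. It needs only a few milligrams of frozen tissue and should survive capture far better than ion levels, since lanternfish lose scales in the net and take on salt. It measures pumping capacity, though, so that's how I'll frame the result.

- I'll ask for short night tows and a closed cod end, keep the catch cold, and aim for 10 to 15 of the freshest fish per species across several hauls.
- Gills and emptied intestine go into separate cryovials with about 100 µL of cold SEI buffer (250 mM sucrose, 10 mM EDTA, 50 mM imidazole, pH 7.3), then into nitrogen within minutes. If it's too rough to dissect, I'll freeze fish whole and compare them only with others treated that way.
- Ashore, I'll store samples at minus 80 and assay ouabain-sensitive activity per milligram of protein within about three months, at one temperature, with species mixed across plates.

Muscle ions are the better choice if I need actual salt load, and they're cheap to add. I'll freeze 50 to 100 mg of skinless, unrinsed dorsal muscle in preweighed vials for water, sodium, potassium and chloride. Lipid varies greatly among lanternfish, so ions should be expressed per kilogram of tissue water. If sodium climbs with skin damage or tow length, I'm probably measuring the trawl.

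Pooled gut fluid comes last, because volumes will be tiny, seawater swallowed in the net distorts it, and each pool is only one replicate. It's worth trying only if the larger species yield several microlitres from food-free guts, collected before freezing.

For every fish I'll log length, damage, depth, temperature and time to freezing, and keep the carcass to confirm the species. Before sailing, I'll rehearse on similarly small fish to check that one set of gills gives enough signal.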